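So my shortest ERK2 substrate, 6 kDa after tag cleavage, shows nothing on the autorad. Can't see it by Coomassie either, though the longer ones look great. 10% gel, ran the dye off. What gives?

You almost certainly ran it off the gel. On a 10% Tris-glycine gel, a 6 kDa protein travels with the dye front, which explains both the blank autorad and the missing Coomassie band. It may be a perfectly good substrate.

Rerun it on a 16.5% Tris-Tricine gel with low-range markers, stopping with the dye about a centimeter from the bottom. A 12% Bis-Tris gel in MES also works. Free ATP will remain near the front, so include a no-substrate lane to identify that background. Treat the lower buffer from your last run as radioactive.

Small proteins can also wash out during staining. Fix for 30 minutes in 5% glutaraldehyde and keep destaining brief, or expose the wrapped wet gel before staining.

Load 2 µg of the cleaved substrate beside some uncleaved fusion. If the small band is still missing, it was probably lost during cleanup, so check your dialysis and concentrator cutoffs and use 3 kDa or below.

For a quick answer with your existing gels, assay the uncleaved fusion alongside the tag alone. If the protein is visible but still doesn't label, check whether the truncation removed an ERK docking site.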